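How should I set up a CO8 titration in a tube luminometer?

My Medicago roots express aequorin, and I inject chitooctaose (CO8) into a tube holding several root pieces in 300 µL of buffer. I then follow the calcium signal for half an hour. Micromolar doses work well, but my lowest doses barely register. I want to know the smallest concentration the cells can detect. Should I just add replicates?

Preincubate the roots in 1 mM acetazolamide for 30 minutes, and keep that concentration present after injecting CO8. It inhibits root chitinases, which can otherwise break down around half the elicitor within 10 minutes. Replication cannot recover a vanishing dose, and washed roots can still secrete enzymes. Protection makes calcium oscillations start earlier and at lower doses, though the gain for your bulk aequorin signal needs checking. Titrate with and without inhibitor, matching solvent and pH and including blanks for each. Report both thresholds as apparent, because some breakdown persists.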